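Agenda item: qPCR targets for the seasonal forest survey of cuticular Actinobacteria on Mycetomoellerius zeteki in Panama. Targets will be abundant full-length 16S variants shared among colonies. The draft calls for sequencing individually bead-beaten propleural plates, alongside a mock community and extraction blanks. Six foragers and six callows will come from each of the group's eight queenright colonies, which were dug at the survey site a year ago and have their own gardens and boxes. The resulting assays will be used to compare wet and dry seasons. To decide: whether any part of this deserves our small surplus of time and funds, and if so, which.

Bead-beating suits tough actinobacterial walls, and dissecting propleural plates limits the contribution from gut and garden. Single plates yield little DNA, but the blanks will expose reagent contaminants and the mock community will reveal lysis bias and sequence errors. Foragers and callows cover the age difference, and 96 ants should be ample for finding abundant variants. More spending on these steps would buy little.

But whose bacteria will be found? The colonies came from the right forest, yet have spent a year in boxes, while the assays will be used on wild ants. Workers will have largely turned over in that time, under steady humidity, a supplied diet and little contact with forest soil. Some cuticular strains may have dwindled, and others may have expanded or arrived.

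Transmission between nestmates could well have preserved the dominant symbiont, and separate gardens and boxes limit exchange among colonies. Neither removes the effect of a common rearing environment. Indeed, choosing variants that are both abundant and shared could favour exactly those that prosper in captivity. The blanks would not flag them, because they really would be on the ants.

Would the survey itself reveal the mistake? Only partly, since qPCR reports just what it was designed to detect. A captive specialist would give puzzling zeros after the field effort was spent, while a missing forest strain would leave no trace. Strains that respond to season are also plausible candidates for loss under constant conditions, so the survey could report stability after excluding the organisms that change. This is a risk rather than a demonstrated shift, but more captive sequencing cannot resolve it.

The surplus should go to target discovery in freshly collected ants. Take a few workers from each of several nests at the survey site, preserve them on collection, and sequence their plates through the same pipeline before ordering primers. If the same variants dominate wild and captive ants, keep those targets. If they differ, design the assays around the variants abundant and shared in the wild colonies.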